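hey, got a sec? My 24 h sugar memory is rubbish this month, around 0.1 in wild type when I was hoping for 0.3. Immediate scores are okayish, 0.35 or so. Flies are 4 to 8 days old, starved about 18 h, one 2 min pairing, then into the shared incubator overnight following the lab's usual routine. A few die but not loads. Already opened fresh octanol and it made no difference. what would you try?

I'd first check what the flies sit on overnight. My best bet is that they aren't hungry enough at test, since feeding suppresses expression of sugar memory even when it has formed well. In order, I'd try these:

- If the usual routine means food vials, switch to 1% agar or damp filter paper. If that kills too many, feed them briefly after training, leaving about 20 h without food before the test. Use ordinary fly food, since the training sugar given alone in a housing vial can lower the score.
- Your slightly low immediate score could mean they're eating too little in training. Try 21 to 24 h starvation if survival allows, and fresh papers made with saturated sucrose. Add blue food dye for a spare group, and most should have blue bellies after 2 min.
- The shared incubator may have changed this month. Put a logger in overnight, aiming for 25°C and 60 to 70% humidity, and check for lights at night, vibration and smells.
- Holding vials may carry traces of odour or sugar, and meeting either alone can weaken the memory. Use fresh vials and plugs, stored away from the odorants.

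The quickest test is to train one batch and split it three ways: the usual routine, fresh agar vials in the shared incubator, and fresh agar vials somewhere quiet at the same temperature. If both agar groups recover, it's the food or vials. If only the quiet group does, it's the incubator. Aim for six to eight reciprocal pairs each over a few days, testing at the same time of day.

If all three stay low, try two pairings and flies from fresh, uncrowded bottles, and ask whether the fly food changed. Replace your other odorant and the oil too, and check that naive flies split about evenly between the odours.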